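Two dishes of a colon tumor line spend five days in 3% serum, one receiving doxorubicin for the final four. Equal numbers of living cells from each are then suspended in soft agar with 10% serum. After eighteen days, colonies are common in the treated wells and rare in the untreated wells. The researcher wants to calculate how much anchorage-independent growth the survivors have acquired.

Let E be colonies divided by viable cells plated. Cells carry their history into agar, and low-serum preculture can push E toward zero despite full serum afterward. Labeling by preculture serum gives this identity:

E(drug, 3%) − E(untreated, 3%) = [E(drug, 3%) − E(untreated, 10%)] + [E(untreated, 10%) − E(untreated, 3%)].

The first bracket measures growth beyond normal parental ability. The second measures baseline suppression, which could explain the entire apparent gain. Separating them requires plating untreated cells from both precultures alongside survivors. Evidence for suppression is thin, and the second bracket tests it in your line.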